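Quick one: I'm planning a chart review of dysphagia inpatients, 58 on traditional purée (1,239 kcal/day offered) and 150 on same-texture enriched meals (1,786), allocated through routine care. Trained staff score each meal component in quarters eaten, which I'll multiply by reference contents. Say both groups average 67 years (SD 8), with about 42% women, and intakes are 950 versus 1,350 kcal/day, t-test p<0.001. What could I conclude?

The enriched menu offers 547 kcal/day more, and recorded intake is 400 kcal/day higher. Patients therefore ate about 77% of the traditional diet and 76% of the enriched one. Neither group is near the ceiling of what was served, and there is little sign that fullness cancels the enrichment, since complete compensation would have lowered consumption of the enriched meals to about 53%.

Allocation through routine care could have put younger patients or more men, who tend to eat more, in one group. Here, however, age and sex are matched. Energy needs fall by only roughly 50 to 100 kcal/day per decade, so even a sizeable age imbalance would fall well short of 400. Illness or swallowing severity could still differ, but explaining the whole gap that way would require the enriched group to have eaten 1,350 kcal on the traditional menu, which offers only 1,239. Such differences could alter the size of the gain, but are unlikely to create it.

Scoring in quarters is coarse, with rounding errors of up to about 12 percentage points per component, but these largely average out across components and meals. A consistent five-point overestimate confined to the enriched group would add only about 90 kcal/day. Erasing the difference would take a bias of almost a full quarter on every component in that group alone, which is implausible with trained staff and meals of the same texture.

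The reasonable conclusion is that patients given enriched meals consumed about 400 kcal/day, or 42%, more from their meals while eating a similar proportion of what was offered. Enrichment is much the likeliest explanation, although the exact effect is an observational estimate. Benefits for weight or recovery would need their own measurements.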